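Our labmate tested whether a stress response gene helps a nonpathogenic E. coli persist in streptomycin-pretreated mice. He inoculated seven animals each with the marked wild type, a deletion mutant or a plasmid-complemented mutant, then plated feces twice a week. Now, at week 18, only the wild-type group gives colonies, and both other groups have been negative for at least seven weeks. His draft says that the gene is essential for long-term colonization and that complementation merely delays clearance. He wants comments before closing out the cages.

Both claims go beyond his data, which establish only how long shedding was detectable. Strains missing from feces this long may still occupy the gut, sometimes at ten to a hundred times the fecal detection threshold. The mutant might be defective in just one region, and the complement might resemble the wild type internally.

The essential change is to necropsy all 21 mice at the same endpoint. He should collect a last fecal sample, then recover proximal small intestinal, ileal, cecal and colonic contents without mixing them. After weighing, homogenizing and selective plating, he can calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Colonies from fecal-negative mice need their identity confirmed, and plasmid loss should be checked using a chromosomal marker.

The revision should compare loads and numbers of positive mice segment by segment, with separate verdicts on rescue of shedding, load and location. Evidence for this discrepancy is sparse, so he cannot assume survival either. Without these cultures, he must state that final carriage and its rescue are undetermined.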